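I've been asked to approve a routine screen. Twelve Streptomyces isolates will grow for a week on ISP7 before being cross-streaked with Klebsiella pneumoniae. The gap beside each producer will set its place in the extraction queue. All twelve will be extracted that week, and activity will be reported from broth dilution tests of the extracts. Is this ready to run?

The obvious worry is that Klebsiella will outpace the slow producers, but they have a week's head start.

I pause longer over judging candidates by one typical sign. When that decides who gets examined, atypical positives disappear. In sequencing tumor nuclei, discarding mitochondria-rich profiles as damaged can remove real cancer cells before anyone looks at them. My equivalent would be Klebsiella growing beside an active producer while being inhibited farther out, as it sometimes does on ISP7. A zero gap wouldn't establish inactivity.

To lose that isolate, though, I would have to reject something on its gap, and this plan rejects nothing. An active isolate scoring zero just waits a few days for the same extract test as the others. I'll approve the plan as written, with ordinary gap measurements setting the queue.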